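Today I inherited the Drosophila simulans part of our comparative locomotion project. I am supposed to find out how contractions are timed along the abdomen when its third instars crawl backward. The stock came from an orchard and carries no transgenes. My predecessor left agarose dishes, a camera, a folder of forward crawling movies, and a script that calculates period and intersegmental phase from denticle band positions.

The script needs repeated cycles, so obtaining them comes first. In melanogaster, unprompted backing is rare and tends to end by the second wave. I doubt that extra filming will serve me better in simulans, and touching the head gives no lasting drive.

The remedy in melanogaster is one dental floss filament, tied around the thorax and left there. It elicits 3–10 backward waves at a stretch, with abdominal phases apparently like those of the isolated nervous system. That rests on little evidence, and I cannot assume it transfers, so I will first count waves per bout in a few tied and untied simulans.

I plan to seat the loop anterior to the first abdominal band and pull until I see a groove, with the cuticle intact and peristalsis continuing. Each larva gets 30 seconds on 0.8% agarose, followed by 1–2 minutes of ventral filming at 30 frames per second. Only straight runs of at least three waves go into the script.

My write-up will describe constriction-induced coordination in A1–A7, leaving spontaneous speed an open question.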